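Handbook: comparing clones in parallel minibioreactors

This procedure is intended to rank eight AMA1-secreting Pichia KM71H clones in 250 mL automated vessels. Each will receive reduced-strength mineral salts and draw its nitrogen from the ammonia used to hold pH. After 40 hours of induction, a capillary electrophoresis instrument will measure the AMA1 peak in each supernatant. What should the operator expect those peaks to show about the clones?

Expect final peaks to show surviving protein. Even a good producer may give none, because AMA1 in such cultures can undergo sudden, complete proteolysis.

1. Pilot the process before ranking. Measure ammonium and run reduced samples every few hours, since a peak that grows and then collapses reveals degradation.

2. Align the two curves. Ammonium exhaustion before the collapse supports nitrogen shortage, while abundant ammonium directs attention elsewhere.

3. If the peak is lost, put one clone in three vessels. Start one with 5 g/L ammonium chloride, which is the first remedy to try but is not proven on its own. Give another 5.5 g/L sodium chloride to match the added salt, and leave the third unsupplemented.

4. Interpret the set only if the third loses product again, because otherwise there was nothing to rescue. Protection unique to ammonium chloride implicates ammonium, shared protection suggests a salt effect, and none suggests a different cause.

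5. Keep the supplement if it preserves more full-length AMA1, and rank the clones under conditions in which the peak persists.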